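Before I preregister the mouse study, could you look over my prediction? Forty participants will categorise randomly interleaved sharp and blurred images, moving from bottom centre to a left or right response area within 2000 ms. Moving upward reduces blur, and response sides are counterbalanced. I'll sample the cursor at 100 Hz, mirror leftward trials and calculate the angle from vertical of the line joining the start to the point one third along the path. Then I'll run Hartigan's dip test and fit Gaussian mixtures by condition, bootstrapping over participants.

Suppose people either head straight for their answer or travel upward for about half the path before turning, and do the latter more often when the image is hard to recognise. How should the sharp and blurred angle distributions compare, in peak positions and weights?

What I look at first is where your measurement falls relative to the turn. You take the angle one third of the way along the path, and the upward movers don't turn until about halfway. One third is a somewhat arbitrary choice, so could the split depend on it? A direct path has roughly the same angle wherever you measure it, and an upward path stays near vertical until it turns. A quarter or two fifths would therefore give much the same answer. You would have to measure beyond the turn to pull the two groups together, or so early that starting jitter dominates. Your point sits comfortably between those limits, and moving it would not create two clusters from a single family of similar paths. I'd keep it.

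After mirroring, then, I'd expect one peak near 0° from the upward movements and another near the bearing of the response area from the start. That would be roughly 45° if the area is as far sideways as it is upward, but use your actual screen geometry.

The peaks should sit in about the same places for sharp and blurred images, because blur changes how often each movement is used while the directions stay the same. Blurred images should put more weight on the 0° component and less on the direct component, and sharp images should do the reverse. The overall mean angle will consequently be lower with blur. Your assumptions don't say which peak will be taller within either condition.

The dip test should reject unimodality wherever both types are reasonably common, though it may miss a small upward component in sharp trials. I'd preregister two components with similar means across conditions and a larger near-vertical weight under blur, with the participant-bootstrapped difference in that weight as the main test.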